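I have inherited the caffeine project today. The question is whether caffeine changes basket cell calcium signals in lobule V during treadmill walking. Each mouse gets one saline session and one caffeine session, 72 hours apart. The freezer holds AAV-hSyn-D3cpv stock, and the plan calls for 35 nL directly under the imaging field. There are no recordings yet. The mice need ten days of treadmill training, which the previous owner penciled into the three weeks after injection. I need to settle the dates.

Those three weeks worry me. Basket cells this close to the injection should be visible by days 3–4, but may last only to about day 6, or day 12 with mannitol, before blebbing and dying. I should work back from a cautious finish, day 5 or day 10 respectively.

My latest start is deadline − (sessions − 1) × spacing. That gives day 2 without mannitol, which is too soon, and day 7 with it. I will seek approval for 15% mannitol, 30 mL/kg intraperitoneally, 15 minutes before virus, and record on days 6 and 9.

Training has to move ahead of the virus, so the headplate needs its own earlier surgery. I will habituate to injections then too, leaving three days for recovery after the virus and day 4 for mapping.

The timings are thinly supported, so I will pilot this batch with stacks every two days from day 3 and finish two to three days before any beading, swelling or loss. I will also counterbalance drug order, take stacks at both sessions and on day 12, and flag recordings that closely precede damage.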